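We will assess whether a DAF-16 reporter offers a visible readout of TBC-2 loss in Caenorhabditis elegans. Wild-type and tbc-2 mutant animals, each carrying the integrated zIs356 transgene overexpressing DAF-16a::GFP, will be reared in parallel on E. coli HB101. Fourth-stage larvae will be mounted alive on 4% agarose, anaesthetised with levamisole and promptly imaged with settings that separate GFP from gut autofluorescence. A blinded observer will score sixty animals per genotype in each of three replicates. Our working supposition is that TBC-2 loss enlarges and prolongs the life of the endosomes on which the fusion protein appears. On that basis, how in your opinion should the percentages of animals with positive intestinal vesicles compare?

The transgene does more than label DAF-16, since it also raises its abundance and could push surplus protein onto vesicles. Both strains carry the same array, however, and your question concerns the reporter itself. Overexpression would erase the contrast only if nearly every wild-type animal became positive, which is unlikely for a reporter that is largely diffuse in fed worms.

The agarose pad removes food, levamisole contracts muscle, and the coverslip and illumination can add hypoxia and heat. Such stresses can send DAF-16 into nuclei and drain the vesicular pool, but prompt imaging should keep that loss small. HB101 affects nutrition and insulin signalling, but is shared by both strains. The excitation light also makes gut granules fluoresce, and these could differ in the mutant, but your settings separate them from GFP.

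On your supposition, I expect a higher percentage of vesicle-positive animals among the tbc-2 mutants, with some wild-type animals also positive. Larger endosomes are easier to see, and longer-lived ones are more numerous at any moment, so both changes push animals over the scoring threshold. That would provide a population-level readout of TBC-2 loss, whether or not native DAF-16 occupies vesicles to the same extent.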